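Size separation of plasma is supposed to reveal which protein carries a drug. One lipid-linked oligonucleotide emerges at albumin's size, but can still do so without albumin, possibly riding on another protein of about that size.

Blots of the cell-death protein gasdermin D can also mislead. Two fragments run almost together and bind the same antibodies, though only one matches the pore-forming form, so their sum exaggerates activation. Neither location proves identity.

**Exercise**

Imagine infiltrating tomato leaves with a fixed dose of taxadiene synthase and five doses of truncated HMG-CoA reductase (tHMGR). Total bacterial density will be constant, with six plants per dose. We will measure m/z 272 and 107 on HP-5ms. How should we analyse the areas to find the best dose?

**Solution**

Any fit assumes that one window contains one substance, and hidden companions inflate it. Retention time replaces size, the ions replace antibodies, and omitting the synthase replaces removing albumin. A smooth curve might track a host metabolite and select a useless dose.

In Nicotiana benthamiana, HMGR and particularly tHMGR raise a native compound that nearly coelutes with taxadiene and shares m/z 272, 257, 122 and 107. Tomato is only under suspicion, so repeat each dose without synthase and search full scans for the extra ions 218, 203, 175 and 147. If the compound appears, separate it chromatographically instead of subtracting it. Fit only resolved taxadiene against dose, and leave the optimum undetermined if the peaks stay merged.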